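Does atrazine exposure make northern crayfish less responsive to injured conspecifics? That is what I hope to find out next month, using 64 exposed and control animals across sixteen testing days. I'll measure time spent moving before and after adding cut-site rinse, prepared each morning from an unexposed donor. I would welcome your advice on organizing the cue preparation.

Sixteen separate kills may be unnecessary. Though widely thought not to survive freezing, this cue still curbs movement after about a month frozen, even at one donor per 10 L. Pool rinse from three or more unexposed donors and store daily aliquots at −20°C immediately.

Results depend on the lab, so first give unexposed crayfish water, fresh rinse or thawed rinse, using your planned dilution and storage time. If thawed is weaker, dilute less or stay with fresh. If it matches fresh and outdoes water, use the aliquots for both groups.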